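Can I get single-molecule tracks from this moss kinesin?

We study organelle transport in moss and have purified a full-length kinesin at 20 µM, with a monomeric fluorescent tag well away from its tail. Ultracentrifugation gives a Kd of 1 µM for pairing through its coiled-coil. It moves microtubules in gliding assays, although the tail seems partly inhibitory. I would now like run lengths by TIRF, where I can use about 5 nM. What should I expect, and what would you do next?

Most people would calculate about 1% dimer at 5 nM and start cloning a zipper fusion. That skips a cheap experiment, because your stock is about 85% dimer and dilution does not separate the chains instantly.

The fraction follows roughly 0.01 + 0.84 exp(−k_off·t). Your Kd leaves that rate undetermined, and a textbook on-rate cannot reliably supply it. Partial inhibition may also leave plenty of active molecules.

Have the microtubule chamber mounted and the ATP buffer ready. Take protein directly from the 20 µM stock, dilute to 5 nM and flow it in without pausing. Repeat from the stock each time. Begin around 5–10 frames per second and adjust to the runs you see.

Score runs per microtubule length per minute in unbleached fields, noting time since dilution. Also test a dilution left for an hour. Fewer runs from it would support dimer carryover.

This approach works for myosin X, probably through slow dissociation, but your kinesin might separate before you can load it. If fresh samples fail, consider a fusion that preserves the native coiled-coil geometry.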